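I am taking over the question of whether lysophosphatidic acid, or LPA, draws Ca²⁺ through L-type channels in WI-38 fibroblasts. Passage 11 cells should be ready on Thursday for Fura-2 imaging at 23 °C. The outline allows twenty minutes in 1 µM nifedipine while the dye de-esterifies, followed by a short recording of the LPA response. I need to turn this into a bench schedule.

I must have the recording running before nifedipine touches the cells. At this dose, temperature and passage, the drug pushes up the Fura-2 signal in virtually all WI-38 cells. Adding it during de-esterification would put that change out of sight, and I could misread the LPA peak in either direction.

First I will collect two minutes of baseline. Then I will add freshly made nifedipine, shielded from light, for all twenty minutes, matching the illumination planned for the real experiment. Sister coverslips get the same solvent without drug. Both get LPA at the end, so I know that they can respond.

If solvent moves the trace upward, I fix that or my solution changes before continuing. If only nifedipine does, it is out. That will not tell me why. Another pathway, perhaps the calcium-sensing receptor, is one possibility, and ultraviolet breakdown is another, but my next move is the same. Should both traces stay level, I can retain preincubation, provided nifedipine also blocks depolarisation-evoked entry with identical dosing and imaging.

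Next comes potassium. I will start near 50 mM KCl, taking out the same amount of NaCl. I would expect nothing from 20 mM, which may depolarise too weakly to settle anything. If Ca²⁺ enters, I will run an L-type blocker from another structural class by itself, then with potassium, then with LPA. This route is workable without nifedipine, but it has not been shown to be better, and I cannot assume how well the combination performs here.

If potassium produces nothing, I will turn to Ca²⁺ removal and add-back, pretreating with 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry.

I will write down an L-type contribution only when one blocker does nothing alone and cuts both the potassium and LPA responses.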